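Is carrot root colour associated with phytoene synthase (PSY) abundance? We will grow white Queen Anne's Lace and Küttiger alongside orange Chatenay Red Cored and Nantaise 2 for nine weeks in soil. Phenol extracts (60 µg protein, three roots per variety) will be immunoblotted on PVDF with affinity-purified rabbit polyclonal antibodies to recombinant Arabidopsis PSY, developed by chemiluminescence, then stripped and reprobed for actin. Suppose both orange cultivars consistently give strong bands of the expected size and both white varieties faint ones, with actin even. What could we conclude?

Comparing band intensities assumes that the antibody recognises PSY equally well in all four varieties. Because it was raised against Arabidopsis PSY, it may bind the carrot protein imperfectly, but that penalty cancels unless the white and orange proteins differ at important epitopes. All four varieties belong to Daucus carota, so their PSY alleles should differ at only a few residues, whereas a polyclonal antibody to recombinant protein normally recognises several epitopes. Those shared between Arabidopsis and carrot are also among the least likely to vary within carrot. Turning a strong band into a faint one would require losing most of the binding in both the wild and the cultivated white variety. Different proportions of the related PSY1 and PSY2 isoforms could skew the exact ratio, but unequal recognition is unlikely to create the whole contrast.

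The roots also differ in more than colour. Queen Anne's Lace is thinner and woodier, so tissue composition and protein recovery might affect the comparison. However, phenol extraction is denaturing and recovers both soluble and membrane-associated protein, while equal protein loads and even actin argue against the severalfold loading or transfer error that would be needed. Most usefully, Küttiger forms a fleshy cultivated storage root and gives the same faint signal, so wild root anatomy is a poor explanation.

The result would support the conclusion that, in these four varieties at nine weeks, orange roots contain substantially more PSY per unit of extracted protein than white roots. This association fits PSY's role in catalysing the first committed step of carotenoid synthesis. The blot is semiquantitative and would not by itself establish greater enzyme activity or show that the additional PSY causes the orange colour.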